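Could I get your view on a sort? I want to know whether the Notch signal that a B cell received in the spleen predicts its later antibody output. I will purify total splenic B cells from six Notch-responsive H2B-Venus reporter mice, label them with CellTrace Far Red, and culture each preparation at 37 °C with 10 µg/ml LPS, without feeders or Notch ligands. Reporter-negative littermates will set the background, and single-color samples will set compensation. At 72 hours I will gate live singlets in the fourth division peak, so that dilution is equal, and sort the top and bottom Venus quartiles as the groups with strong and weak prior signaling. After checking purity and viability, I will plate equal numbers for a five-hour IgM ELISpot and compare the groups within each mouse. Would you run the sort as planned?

Your CellTrace gate equalizes dilution, but this reporter has a drawback that has been observed in B cell experiments and could not be read off your design. Within a single division peak of an LPS culture, the cells furthest toward becoming plasmablasts are more often Venus-low. The cause is unknown, and the evidence is limited to one mouse line. Your bottom quartile could therefore give more spots in all six mice because it contains more differentiated cells, and you would conclude that weak Notch signaling predicts high output.

So I would define the groups before adding LPS. Sort bright and dim founders from fresh follicular and marginal zone cells separately, since those subsets respond very differently, then culture them in parallel and run your ELISpot without selecting on Venus again.

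Even fresh cells can mislead, as roughly half of marginal zone cells are dim while retaining high Hes1. Check Hes1 and Dtx1 in each starting fraction, and stain for CD138 at 72 hours to see whether dimming accompanies differentiation at matched divisions. Describe the groups as differing in prior signaling only if the endogenous targets agree with Venus.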